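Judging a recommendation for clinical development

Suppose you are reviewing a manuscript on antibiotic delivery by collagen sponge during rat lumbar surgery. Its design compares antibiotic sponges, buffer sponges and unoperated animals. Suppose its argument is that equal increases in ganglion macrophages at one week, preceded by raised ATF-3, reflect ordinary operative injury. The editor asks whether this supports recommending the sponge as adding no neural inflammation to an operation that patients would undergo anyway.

Accepting this argument would clear the sponge without testing it. Buffer-soaked collagen beside the rat spine recruits extra macrophages to ganglia and nerves, perhaps for resorption or repair, while early ATF-3 rises much as it does after surgery alone. Both implanted groups would share that excess.

The recommendation requires identically operated rats without sponges, compared with buffer-sponge rats by blinded day 7 counts of ED1-positive cells per area. Request that comparison, or require the authors to withdraw the recommendation and attribute the rise jointly to surgery and implant.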